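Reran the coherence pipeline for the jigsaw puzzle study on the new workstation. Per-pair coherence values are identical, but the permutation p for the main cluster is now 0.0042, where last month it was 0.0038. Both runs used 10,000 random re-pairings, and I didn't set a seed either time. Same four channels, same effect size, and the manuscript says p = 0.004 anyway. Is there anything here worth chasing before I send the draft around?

No, send it around. That is ordinary variation between unseeded runs: about 42 of the 10,000 re-pairings beat your observed cluster this time, against 38 last time. The Monte Carlo standard error at p = 0.004 is about 0.0006, so a difference of 0.0004 is well within expectation, and both values round to what you report. The identical coherence values also show that the new workstation reproduces that calculation.

Set and record a seed for the archived version, and make sure the methods mention the 10,000 permutations. If the seeded run rounds to 0.003 or 0.005, that is the same noise, and you can simply report that value.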